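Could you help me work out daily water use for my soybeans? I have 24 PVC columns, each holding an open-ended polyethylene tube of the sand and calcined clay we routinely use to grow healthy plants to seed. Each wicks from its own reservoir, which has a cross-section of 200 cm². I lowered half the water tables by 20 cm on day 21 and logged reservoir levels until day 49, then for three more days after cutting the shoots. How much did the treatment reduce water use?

Averaging straight from day 21 would probably overstate the reduction. Just after the water table drops, plants draw on water draining from the mix, so the reservoir understates their use.

Your controls are a reasonable baseline. I would question them if the mix touched bare PVC, where soybean can be stunted and shallow-rooted, or if the clay had never supported plants to maturity. Your roots grew inside polyethylene in a proven mix, so go ahead with the normal calculation.

1. Exclude days 21 to 25 in both groups, and confirm that moisture had steadied by then if you have probe readings.
2. Total each reservoir's fall from day 25 to day 49, allowing for refills. Each centimeter represents 200 mL.
3. Divide that volume by 24 days.
4. Check that loss was negligible after cutting. Continued loss suggests leakage or evaporation.
5. Report 100 × (1 − treated mean / control mean), with a confidence interval based on columns as replicates.

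That percentage is the reduction caused by lowering the water table.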